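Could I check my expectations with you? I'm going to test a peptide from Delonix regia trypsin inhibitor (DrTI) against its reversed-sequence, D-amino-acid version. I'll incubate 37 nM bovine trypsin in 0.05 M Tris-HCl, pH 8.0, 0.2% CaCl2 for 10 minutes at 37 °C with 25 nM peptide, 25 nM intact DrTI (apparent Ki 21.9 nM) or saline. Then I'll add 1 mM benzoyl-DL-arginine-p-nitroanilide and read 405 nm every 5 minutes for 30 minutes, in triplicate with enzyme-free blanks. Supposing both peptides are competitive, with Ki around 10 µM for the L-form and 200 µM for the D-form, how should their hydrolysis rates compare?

I'll follow the peptide into the well and ask how much ends up on trypsin. At 25 nM against a Ki of 10 µM, the L-form occupies about 0.25% of the enzyme, leaving nearly all the peptide free. The D-form, at 200 µM, occupies about 0.0125%. Adding substrate lowers both figures through competition, perhaps by roughly half, and longer preincubation cannot improve an equilibrium. Nitroaniline release would need to change by several percent for me to see it.

Could trypsin also cleave the L-peptide while sparing the D-form? It might, but losing peptide would only shrink an already invisible effect.

Intact DrTI is different because its Ki is close to the concentrations used. Allowing for depletion, I calculate about 13 nM complex, or roughly 35% inhibition. That control will work without showing that the peptide dose is adequate.

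I therefore expect both peptides to give rates indistinguishable from saline and each other, at about 99.8% or more of control, despite their twentyfold affinity difference. I would titrate from about 1 µM to 1 mM, solubility permitting. At 25 µM, assuming substrate near its Km, I would expect roughly 45% activity with the L-form and 94% with the D-form.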